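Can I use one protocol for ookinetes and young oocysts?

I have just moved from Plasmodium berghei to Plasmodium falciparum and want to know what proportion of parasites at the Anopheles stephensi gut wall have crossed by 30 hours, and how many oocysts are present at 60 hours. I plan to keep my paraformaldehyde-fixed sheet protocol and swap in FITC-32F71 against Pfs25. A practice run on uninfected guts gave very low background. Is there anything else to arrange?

A fluorescent spot appears only when a parasite is present and its epitope has survived preparation. Your practice run tested neither. Clone 32F71 apparently does not bind paraformaldehyde-fixed ookinetes, so you could get equally dark images from heavy infections. Other Pfs25 antibodies may behave differently. Check yours by staining a known infected bloodmeal sample, half unfixed and half fixed your way.

For 30 hours, leave the blood in and cut complete, oriented 2 µm serial sections, budgeting 300–400 per gut. Stain with Giemsa and read at 400–1000×, following each parasite so that you count it once. Tally those before, within and beyond the epithelium, then divide the last tally by the total. Using sheets would require a separately validated stain.

For 60 hours, put intact, unfixed guts into titrated FITC-32F71 in PBS without detergent, trying 30 minutes at room temperature first. Wash and promptly count green-rimmed basal bodies within containment.

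Save some mosquitoes until day 10. Abundant oocysts after blank early slides mean that you missed the parasites.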